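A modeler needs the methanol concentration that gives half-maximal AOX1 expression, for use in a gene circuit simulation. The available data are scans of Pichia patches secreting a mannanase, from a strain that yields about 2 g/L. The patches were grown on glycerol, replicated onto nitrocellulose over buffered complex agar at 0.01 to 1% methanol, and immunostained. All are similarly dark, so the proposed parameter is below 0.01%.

Consider how secretion becomes color. Let a patch secrete at the rate q[b + f(m)], where q is its capacity, b is the fraction expressed without methanol, and f(m) is the contribution from dose m. After time t, the membrane holds approximately P = qt[b + f(m)]. Darkness follows P only up to a saturating amount, S.

If qtb already exceeds S, every dose looks identical, including zero. The scans then contain no information about f(m), and testing lower doses cannot recover it. With a much smaller q, the signal can fall within the visible range, which would explain why weak secretors show grading around 0.05–0.2% methanol. This account is plausible but has not been directly tested.

Therefore, withhold the proposed parameter. Stain a separately incubated methanol-free replica beside an empty-vector negative control. A dark producer and a pale control would fit this explanation. Then induce density-matched cultures across the dose range, quantify serially diluted supernatants on Westerns, and fit the midpoint using only unsaturated bands. That value applies to the liquid conditions used.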